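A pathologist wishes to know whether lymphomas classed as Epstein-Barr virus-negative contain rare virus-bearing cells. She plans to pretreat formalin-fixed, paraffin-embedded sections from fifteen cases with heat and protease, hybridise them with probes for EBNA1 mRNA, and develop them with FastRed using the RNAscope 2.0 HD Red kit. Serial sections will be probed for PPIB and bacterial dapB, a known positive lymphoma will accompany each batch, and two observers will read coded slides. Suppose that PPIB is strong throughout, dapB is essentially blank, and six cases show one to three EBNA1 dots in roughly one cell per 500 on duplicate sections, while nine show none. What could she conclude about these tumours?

RNAscope builds a signal only where two probes bind side by side on a target, forming a landing site for the amplifier. Several such pairs are normally needed for a visible dot, which can represent a single molecule. EBNA1 transcripts are scarce in latently infected cells, so one to three dots is a plausible signal. Strong PPIB shows that RNA is preserved and accessible, including in the negative cases.

Could stray probe binding produce such sparse dots? A lone misplaced probe is not efficiently amplified, and the blank dapB sections show that general sticking and detection background are negligible. Cross-reaction peculiar to the EBNA1 probes would require several adjacent matches on a human sequence, and would be expected to appear across the series. Instead, nine similarly processed lymphomas have no dots, while the same six are positive on duplicate, coded sections. Nonspecific binding is therefore an unlikely explanation.

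She can reasonably conclude that six of these fifteen conventionally EBV-negative lymphomas contain rare virus-bearing cells, at roughly 0.2% of cells, or about 200 in a section of 100,000. The other nine have none detectable in the tissue examined. The finding concerns cells within the tumour tissue, which may be malignant cells or infiltrating lymphocytes, and does not imply that EBV drove the disease. It answers her question: a negative routine classification can coexist with a small infected population.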